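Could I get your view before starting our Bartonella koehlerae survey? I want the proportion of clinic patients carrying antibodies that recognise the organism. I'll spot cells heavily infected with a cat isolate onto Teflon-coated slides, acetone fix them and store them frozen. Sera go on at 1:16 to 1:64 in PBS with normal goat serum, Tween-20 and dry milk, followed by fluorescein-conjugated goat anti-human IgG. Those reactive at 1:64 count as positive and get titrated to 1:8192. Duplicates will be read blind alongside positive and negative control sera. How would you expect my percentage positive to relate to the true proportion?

I'd expect your percentage positive to be reasonably close to the true proportion, allowing for sampling error and for weak responses that fall below your 1:64 cutoff.

The thing I'd pause over is whether ordinary IgG could stick to the fixed bacteria or host cells and make unexposed people look positive. Serum contains roughly 10 mg/mL of IgG, so at 1:64 you are still applying about 150 µg/mL, enough for a little background. To inflate your figure, though, it would have to survive washing and light up distinct bacteria. The milk and goat serum occupy sticky sites, and Tween discourages weak binding. What remains is generally a dull haze, most noticeable at 1:16 and fading as you dilute. Even a serum with antibodies against the host cells gives a nuclear or cytoplasmic pattern that usually looks quite different from bright clusters of tiny rods. And if the preparation bound IgG indiscriminately, your negative control serum would light up too, since it contains about as much IgG as the patients' sera. With blind duplicates read against that control, I don't see stickiness shifting the percentage appreciably.

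Some positives may have been raised against a relative such as B. henselae, but those antibodies still recognise your organism, which is what you set out to count. I'd run it as planned and report the proportion seroreactive at 1:64 or above, with a confidence interval and the distribution of titres.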